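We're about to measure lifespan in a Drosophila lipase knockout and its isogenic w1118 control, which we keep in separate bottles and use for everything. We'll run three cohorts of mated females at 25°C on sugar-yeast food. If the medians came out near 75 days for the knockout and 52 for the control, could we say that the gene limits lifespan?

That claim assumes that your everyday reference is normal. When a reference has an unrecognised deficiency, ordinary subjects look enhanced. A favourite laboratory strain of group B Streptococcus lacks a DNA-methylating system that most of its close relatives have, so they all seem to overexpress one gene when the reference is really the low one.

Healthy flies can reach medians of 70–90 days at your temperature. Your knockout would thus be ordinary, and its 44% gain might be the control's loss. A control median of 45–60 days is no reassurance, because Nora virus often infects healthy-looking stocks and can probably produce a gap this large.

Before making the claim, run RT-qPCR on aged flies from both stocks. Give both sets of embryos three minutes in 3% bleach and two water rinses, then add cultured commensals, with no feces from untested flies. Retest the descendants and each aged cohort for reinfection as you repeat the comparison. If the control catches up, suspect a removable agent. If the gap persists, proceed to genetic rescue.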